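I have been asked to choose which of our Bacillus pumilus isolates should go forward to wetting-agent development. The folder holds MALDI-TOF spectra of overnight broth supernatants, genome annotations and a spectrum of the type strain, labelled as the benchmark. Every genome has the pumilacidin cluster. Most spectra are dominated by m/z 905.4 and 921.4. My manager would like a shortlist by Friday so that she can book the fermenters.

I cannot rank these yet. Pumilacidins stay mainly on cells, so supernatants could make me discard good producers. Those two peaks fit sodium and potassium adducts of the widespread bacillibactin. My benchmark is also unsafe, because the type strain can lack pumilacidin despite its cluster.

I will wash each isolate's cells with 50% acetonitrile containing 0.1% trifluoroacetic acid, alongside a proven producer. I will shortlist those showing a 14 Da ladder around m/z 1050–1150, verified by fragmentation, and retry negatives on other media and at other times.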